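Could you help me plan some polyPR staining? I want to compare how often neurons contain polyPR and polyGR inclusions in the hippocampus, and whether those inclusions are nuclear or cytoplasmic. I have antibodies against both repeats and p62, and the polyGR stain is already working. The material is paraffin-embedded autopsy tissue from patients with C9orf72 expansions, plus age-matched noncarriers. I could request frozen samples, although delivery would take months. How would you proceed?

Go ahead with ordinary immunohistochemistry on the sections you have. Long polyPR can escape both tag and repeat antibodies in knock-in models driven by an endogenous promoter, where it appears not to form inclusions. Those models need transcript measurements and a denatured-lysate immunoassay to establish expression. You are counting inclusions in patient tissue, and these can be stained, so there is no reason to wait for frozen samples.

1. Cut adjacent sections at a matched hippocampal level in each donor. Record fixation time where it is known, and code the slides so that scoring is blind.

2. Dewax, rehydrate and apply the antigen retrieval recommended for each antibody. Block endogenous peroxidase and nonspecific binding.

3. Titrate anti-PR, ideally on a case with known polyPR inclusions. Include that case, a noncarrier and a section without primary antibody in each batch.

4. Stain adjacent sections for PR, GR and p62. Develop with DAB and counterstain lightly with hematoxylin so that nuclear boundaries remain visible. The p62 slide shows overall inclusion pathology, but does not identify the repeat.

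5. Define an inclusion before scoring as a discrete intracellular deposit distinct from any staining in noncarriers. Record each as nuclear or cytoplasmic.

6. Sample the same subfields systematically in everyone. PolyPR inclusions are usually much rarer than polyGR inclusions, so scan whole subfields. Adequate sampling will make the biggest difference to your estimate, since a few fields may contain none.

7. For each repeat, calculate 100 × inclusion-bearing neurons / neurons examined. Compare the two repeats within donors, using the donor as the replicate, and give raw counts beside the percentages.

Report the results as the frequency and location of immunoreactive inclusions. Because the antibodies differ, do not treat their staining intensities as relative protein amounts. With working controls, you can read a low polyPR count as sparse inclusion pathology.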